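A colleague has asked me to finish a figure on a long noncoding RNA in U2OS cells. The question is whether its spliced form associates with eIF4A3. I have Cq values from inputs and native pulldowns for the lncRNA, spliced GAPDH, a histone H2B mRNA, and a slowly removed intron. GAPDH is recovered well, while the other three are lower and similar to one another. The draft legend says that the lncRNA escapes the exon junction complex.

I can't support that legend yet, because nothing here measures background. Intronless mRNAs and poorly spliced introns can both bind eIF4A3 and Casc3. Matching them might just mean that our lncRNA is weakly occupied too.

So I'll repeat the experiment, splitting each lysate between input, anti-eIF4A3, and the same amount of matched IgG. All amplicons go on all fractions, with a second intronless comparison transcript and no-RT controls. Recovery in percent is 100 × (input volume / lysate volume per IP) × 2^(Cq_input − Cq_IP). The number that answers our question is lncRNA recovery with the antibody divided by lncRNA recovery with IgG. I'll plot both and analyze the log ratio across biological replicates. An unquantifiable IgG value gets replaced by the quantification limit, making the result a lower bound.

Next comes a verified eIF4A3 knockdown with its own inputs, where true binding should decline. Reports on intronless RNAs disagree, and H2B could really be negative under our native conditions. It earns that label only if it resembles IgG and holds steady through the knockdown.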